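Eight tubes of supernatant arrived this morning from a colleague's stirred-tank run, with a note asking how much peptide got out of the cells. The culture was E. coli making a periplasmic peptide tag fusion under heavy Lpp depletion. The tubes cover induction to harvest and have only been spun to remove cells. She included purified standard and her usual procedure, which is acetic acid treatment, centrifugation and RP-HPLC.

I'll keep acid out of most of each tube. Her procedure can overlook nearly all the peptide in such cultures, probably because shed vesicles enclose it, and free standard would still chromatograph normally.

Instead, I'll heat whole supernatant with SDS, run dilutions and standards together on a Tricine gel, and measure the intact Coomassie band in the linear range. Dividing its micrograms by the microliters of original supernatant loaded gives g/L. She gets those values unless HPLC reproduces them, within replicate error, on her early, middle and late tubes.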